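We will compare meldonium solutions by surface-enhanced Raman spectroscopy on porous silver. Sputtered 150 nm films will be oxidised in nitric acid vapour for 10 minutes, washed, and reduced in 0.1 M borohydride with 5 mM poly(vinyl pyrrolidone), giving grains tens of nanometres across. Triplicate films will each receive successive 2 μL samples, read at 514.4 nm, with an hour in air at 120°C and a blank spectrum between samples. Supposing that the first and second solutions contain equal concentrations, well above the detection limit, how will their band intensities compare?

Equal concentrations give equal bands only if the surface is unchanged, yet the first sample meets fresh silver and the second meets silver baked for an hour. Enhancement comes mostly from gaps and sharp features a few nanometres across, which surface diffusion removes first.

Although 120°C is far below silver's melting point, its surface atoms are mobile. With a rough diffusion barrier of 0.7 eV, the bake accelerates their movement several hundredfold, equivalent to weeks at room temperature. Grains tens of nanometres across can neck and coarsen under these conditions, and closing a hot spot needs only a nanometre or two of movement. Residual poly(vinyl pyrrolidone) may slow this but is unlikely to prevent it. Since enhancement scales roughly as the fourth power of the local field, a 20% field loss removes about 60% of the signal.

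Carryover could act in the opposite direction. Meldonium is an involatile zwitterion, and 2 μL at, for example, 1 mM deposits 2 nmol, against roughly tens of picomoles for a monolayer under the drop. Heating may not remove it. The blank would reveal substantial carryover, but it cannot reveal lost enhancement, which actually makes the blank look cleaner.

The second solution will most likely give weaker bands despite its equal concentration, by an amount that must be measured, and all three films will share the bias. Each solution should be read on a fresh film from the same batch, ideally with an internal standard. Reuse should be accepted only if a fixed standard gives constant intensity through repeated heating cycles.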